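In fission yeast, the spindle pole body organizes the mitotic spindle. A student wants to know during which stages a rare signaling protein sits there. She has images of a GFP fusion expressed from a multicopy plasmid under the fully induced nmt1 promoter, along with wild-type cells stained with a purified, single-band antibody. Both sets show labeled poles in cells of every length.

Neither measurement is known to report only the native protein at its native concentration.

For simple binding, occupancy is c/(c+K), where c is free protein concentration and K is the dissociation constant. Suppose the cell recruits the protein by briefly lowering K. If the plasmid pushes c above even the interphase K, poles stay occupied throughout.

Staining, meanwhile, sums everything the antibody binds. A similarly sized permanent pole protein could add constant signal without adding a band. This is conjecture until tested by staining depleted cells.

A transient protein can therefore yield both observations, so their agreement cannot establish permanence.

The measurement must keep c native and dispense with the antibody. Tag the chromosomal gene with mNeonGreen under its own promoter, confirm by PCR, and check growth and mitotic duration against the parent. Gain brightness with tandem mNeonGreen, which requires no increase in c. Film with red tubulin from before spindle formation, scoring arrival and departure against each cell's spindle formation, anaphase and cytokinesis. Report unlabeled stages as "not detectable."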